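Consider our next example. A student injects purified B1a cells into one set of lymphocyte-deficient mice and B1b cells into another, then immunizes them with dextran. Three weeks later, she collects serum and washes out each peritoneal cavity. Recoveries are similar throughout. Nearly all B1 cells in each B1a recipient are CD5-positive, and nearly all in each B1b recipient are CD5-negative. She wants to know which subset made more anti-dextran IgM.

Titers like these arise from whatever cells populate the host after transfer. Sometimes B1a recipients develop a substantial B1b population, masking a subset difference, and then you must relate antibody to each subset's count. Laboratories disagree about that drift, so check your own recipients. Our student's staining already answers the question, because every mouse retained the phenotype it received. Her group labels therefore describe the cells present. She should go ahead with the ordinary comparison of log titers between groups and report the difference with its confidence interval.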